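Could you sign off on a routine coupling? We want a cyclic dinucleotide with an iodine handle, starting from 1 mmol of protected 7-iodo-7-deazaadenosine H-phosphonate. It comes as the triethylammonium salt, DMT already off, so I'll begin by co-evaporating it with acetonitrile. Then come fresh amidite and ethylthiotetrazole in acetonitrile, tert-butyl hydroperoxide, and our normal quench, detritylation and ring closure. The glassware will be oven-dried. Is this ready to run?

The words I'd pause over are "already off, so". You are removing an operation because its advertised purpose has been met, which assumes that nothing downstream relies on its side effects. Yet what a compound was last treated with often decides its salt form, and hence which solvents will take it up.

The usual opening detritylation exposes the H-phosphonate to acid and then pyridine. Yours will arrive as the triethylammonium salt, which for this nucleoside is poorly soluble in acetonitrile. Ethylthiotetrazole doesn't overcome that, and neither does a larger dose of pyridinium trifluoroacetate. You risk spending the whole batch and having little linear dimer to cyclize.

Please put the dichloroacetic acid and pyridine back, DMT or no DMT, after confirming that your protecting groups can stand the acid. Take the salt up in 12 mL of dichloromethane with 180 µL of water, and add 12 mL of 6% dichloroacetic acid in dichloromethane. After 10 minutes, add 18 mmol of pyridine, concentrate, and co-evaporate three times with dry acetonitrile. Avoid any wash or column, since the leftover pyridinium dichloroacetate is probably what activates the amidite.

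See that the residue dissolves in 2.5 mL of acetonitrile before you commit 1.3 mmol of amidite, bringing the volume to 10 mL. Omit the ethylthiotetrazole, stir for 10 minutes, and oxidize with 3 mmol of hydroperoxide for half an hour.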